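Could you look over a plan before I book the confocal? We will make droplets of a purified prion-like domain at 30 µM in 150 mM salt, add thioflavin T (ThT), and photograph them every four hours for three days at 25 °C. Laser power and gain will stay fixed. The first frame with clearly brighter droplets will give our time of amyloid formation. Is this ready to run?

Your clock depends on an object changing its appearance when the structure of the material changes. That is risky whenever the starting state already lights up the reporter, because a glow no longer identifies the product, and nothing guarantees a further visible rise.

Fresh droplets stain with ThT, probably because their viscosity hinders the dye's rotation. They can then remain round and look equally bright while the sample forms amyloid. The evidence is limited to one protein and the reason is unknown, but if yours behaves likewise, you would report conversion late or never.

Drop brightening as a requirement. Put the mixture in a sealed plate at 25 °C with 10–20 µM ThT, and read whole wells every 15 minutes from mixing, exciting at 440 nm and collecting at 485 nm. Subtract a dye blank, and report the time halfway between the fresh signal and the plateau, across independent preparations. Keep the confocal for morphology, and call conversion when a sustained bulk rise comes with new, unbranched fibrils in negative-stain electron micrographs.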